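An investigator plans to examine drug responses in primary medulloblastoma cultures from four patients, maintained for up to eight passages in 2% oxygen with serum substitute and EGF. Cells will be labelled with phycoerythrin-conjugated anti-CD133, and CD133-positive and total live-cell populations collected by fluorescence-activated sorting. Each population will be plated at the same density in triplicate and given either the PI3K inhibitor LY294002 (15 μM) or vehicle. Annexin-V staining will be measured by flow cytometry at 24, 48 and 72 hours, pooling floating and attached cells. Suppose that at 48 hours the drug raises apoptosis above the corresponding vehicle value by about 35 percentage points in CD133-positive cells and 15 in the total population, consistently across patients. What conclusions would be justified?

Let's follow the cells from the flask. We dissociate them, label them and send them through the sorter, where shear and room oxygen could prime them to die. But the total population takes the same journey, and each population has its own vehicle control. To create a 20-point gap, sorting would have to sensitise CD133-positive cells selectively to the drug, with an effect still evident at 48 hours in all four cultures. That is unlikely unless their vehicle wells also look unhealthy.

Next we plate at equal density, so drug per cell is comparable. The total population still contains CD133-positive cells, which dilutes the contrast. If they made up a fifth, for example, and behaved the same in the mixture, the remaining cells would show a rise of about 10 points. At harvest we pool floating and attached cells, so we retain the dying cells that detach, and the three time points help distinguish earlier death from greater death.

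Finally, we attach a mechanism to the number. At 15 μM, LY294002 inhibits PI3K but also targets such as mTOR and CK2. That limits the explanation without undermining the measured difference.

We can conclude that, in these cultures, sorted CD133-positive cells are more susceptible to LY294002-induced apoptosis at 48 hours than the total population, by about 20 percentage points. This is consistent with greater reliance on PI3K/Akt survival signalling. Establishing that mechanism would need phospho-Akt measurements and a selective inhibitor or knockdown, while a claim about eliminating tumour-initiating cells would need a functional assay.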